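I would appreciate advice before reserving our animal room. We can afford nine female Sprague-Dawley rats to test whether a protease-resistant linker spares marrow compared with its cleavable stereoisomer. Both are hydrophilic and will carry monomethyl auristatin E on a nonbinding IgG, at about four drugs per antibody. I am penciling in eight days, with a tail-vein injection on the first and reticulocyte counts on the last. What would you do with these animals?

Nine rats can reveal a large effect, but you need to keep dosing them. On day 8, expect near-control reticulocytes with both linkers. After four weekly injections, the cleavable one leaves marrow markedly depleted while the resistant one largely spares it.

1. Before using any animals, confirm by mass spectrometry that neutrophil elastase or proteinase 3 cuts the conjugates differently. Check that hydrophobicity and plasma binding are alike.
2. Assign three rats each to vehicle and the two conjugates. Prepare enough material for 10 mg/kg intravenously on days 1, 8, 15 and 22.
3. Take your day 8 count before injecting, and carry on even if it looks normal.
4. Verify similar antibody exposure and measure unconjugated drug, expecting more from the cleavable linker.
5. Count neutrophils and reticulocytes one day and seven days after the final injection.
6. On day 29, score the myeloid and erythroid compartments in sternum and femur. Severe loss with both conjugates would make a lower dose the first thing to try.

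Reserve the room through day 29 and compare the linkers on that final week's results.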